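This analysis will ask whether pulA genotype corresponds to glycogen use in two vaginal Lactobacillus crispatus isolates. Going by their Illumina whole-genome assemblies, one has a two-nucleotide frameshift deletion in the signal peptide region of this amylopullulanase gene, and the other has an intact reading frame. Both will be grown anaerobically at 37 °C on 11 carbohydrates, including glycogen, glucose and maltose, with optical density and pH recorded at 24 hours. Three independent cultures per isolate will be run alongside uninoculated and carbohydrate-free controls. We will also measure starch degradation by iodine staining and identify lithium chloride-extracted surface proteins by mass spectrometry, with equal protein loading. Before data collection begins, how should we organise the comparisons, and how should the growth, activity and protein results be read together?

A false deletion would undermine the comparison, but Illumina indel errors are rare outside long repeats. At a typical depth of roughly 50 reads or more, a false two-base consensus is very unlikely, and inspecting the reads suffices.

Background sugar could also mimic glycogen use. Assuming 0.5% glycogen, complete use supplies roughly 30 mM glucose equivalents and 60 mM lactate, whereas a 1% sugar impurity supplies only about 0.6 mM lactate. Carbohydrate-free controls reveal growth supported by the medium itself. Growth and pH may plateau by 24 hours, concealing rate differences but preserving a growth versus no-growth contrast.

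Compare each isolate's glycogen response with its own carbohydrate-free baseline and its glucose and maltose responses, then compare isolates. Measure starch degradation and surface proteins on a shared growth substrate that permits activity in the intact isolate, since readily used sugars can repress expression. The expected result is that both use glucose and maltose, while only the intact isolate grows and acidifies on glycogen, degrades starch and yields PulA peptides. That agreement would support correspondence between genotype and glycogen use, although two isolates differing elsewhere in their genomes cannot establish causation.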